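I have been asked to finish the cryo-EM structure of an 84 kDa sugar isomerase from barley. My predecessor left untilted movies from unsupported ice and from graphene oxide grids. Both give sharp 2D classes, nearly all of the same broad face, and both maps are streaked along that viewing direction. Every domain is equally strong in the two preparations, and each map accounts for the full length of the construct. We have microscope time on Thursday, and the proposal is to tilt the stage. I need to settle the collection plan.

The enzyme is whole in unsupported ice, and that decides where I start. I would hold off on tilting if that map lacked a region visible on graphene oxide. Abundant partial molecules can then mask a few intact ones lying in other orientations, and I would remove the large partial classes and repeat 2D classification with more classes to find them.

Here there is no partial majority to remove. The complete molecules are already in my map, and they show the same face on both grids. I need new viewing angles, so the proposal stands.

On Thursday I will collect a short set at 30–35°, using unsupported ice because the protein survives there without the background from a film. Tilting lengthens the path through the ice and costs signal, which matters at 84 kDa. It can still improve maps at this size, although results vary between labs.

Before committing the remaining hours, I want to see new views with clear secondary structure, better directional resolution and less streaking. If those appear, I will keep collecting.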